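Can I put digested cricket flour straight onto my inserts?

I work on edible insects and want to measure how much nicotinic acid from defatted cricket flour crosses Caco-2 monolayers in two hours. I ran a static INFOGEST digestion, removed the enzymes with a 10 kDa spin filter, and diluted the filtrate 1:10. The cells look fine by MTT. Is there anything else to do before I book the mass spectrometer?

Best answer: Yes, switch to a 3 kDa filter and check the barrier. Your filtrate lacks intact enzymes, but it can still make living monolayers leaky and exaggerate transport. MTT usually misses this.

Prepare the flour and a water digest identically. Centrifuge at 4,500 × g for 10 minutes, then ultrafilter at 3 kDa and 4,000 × g for 60 minutes, both at 4°C. Check nicotinic acid recovery across that membrane. Filter at 0.22 µm, store at −80°C, and dilute 1:10 in serum-free, phenol red-free DMEM.

Read transepithelial electrical resistance (TEER) on washed monolayers just before and after your two hours, including medium-only controls. Divide the treated after/before ratio by the control after/before ratio and multiply by 100. Both this value and viability must reach 80% of control.

If the water digest fails, suspect the digestive fluids, and if only the flour fails, suspect something it releases. Either way, dilute further. Labs report mixed results with this preparation, so run that pilot on your own flour, and test 1:5 separately if you want more signal.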